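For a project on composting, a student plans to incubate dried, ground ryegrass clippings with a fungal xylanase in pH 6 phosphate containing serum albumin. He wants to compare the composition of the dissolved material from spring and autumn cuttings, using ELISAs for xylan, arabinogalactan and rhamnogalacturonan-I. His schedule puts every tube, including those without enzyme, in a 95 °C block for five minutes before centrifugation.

**1. Which step most threatens his profiles, and would his controls warn him?**

The hot block does. It can strip much of the arabinogalactan and rhamnogalacturonan-I signal from the liquid, probably by precipitating protein-linked glycans. His controls would suffer the same loss, so nothing would look wrong.

**2. How should he prepare the samples?**

He should ice them for 5 minutes, centrifuge them (4,000 × g, 15 minutes, 4 °C), and pass the cold liquid through low-binding 0.2 µm filters. Aliquots are snap-frozen and kept at −80 °C. After measuring total sugar in a spare, he thaws the others on ice and dries 300 ng of glucose equivalents onto each well.

**3. When could he still use heat?**

He can use it for any antibody group whose heated and unheated no-enzyme controls match within replicate variation. This check matters because the evidence is slim and albumin may contribute to the loss. If surviving xylanase proves to lower xylan readings during plate drying, he should measure xylan in a heated aliquot and the pectic glycans in an unheated one.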